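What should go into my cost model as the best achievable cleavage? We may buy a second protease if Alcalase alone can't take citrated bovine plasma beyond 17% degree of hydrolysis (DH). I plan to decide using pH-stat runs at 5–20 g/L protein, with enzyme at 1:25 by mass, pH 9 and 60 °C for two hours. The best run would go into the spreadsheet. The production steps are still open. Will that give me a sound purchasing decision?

Dialyse the plasma before generating that number. Use a 14 kDa cellulose membrane and fresh changes of distilled water until conductivity is less than 1 µS/cm, then measure protein again before diluting and dosing. This gives nearly 20% DH over your entire range, clearing your threshold. Untreated plasma comes in about a third lower even at 5 g/L, so its best run would wrongly tell you that Alcalase alone cannot do the job. Enter the dialysed result together with the cost of dialysis, and weigh that option against buying the second enzyme.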